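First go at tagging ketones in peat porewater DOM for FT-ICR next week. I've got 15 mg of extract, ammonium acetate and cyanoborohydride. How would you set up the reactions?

I'd run 2 mg per vial, giving three reactions, an untreated control, a control without reductant and one without ammonium acetate, with 3 mg spare. Try the recipe on a model keto acid this week.

1. Dry the aliquots thoroughly, since water disfavors imine formation.
2. Add 40 mg of ammonium acetate in 0.8 mL of dry methanol and stir for 30 minutes. Don't add acid, as the mixture buffers itself.
3. Add 7 mg of sodium cyanoborohydride freshly dissolved in 0.2 mL of methanol. Cap and stir for 48 hours at room temperature in the dark, alongside a reagent blank.
4. Evaporate, redissolve in 20 mL of water and slowly acidify to pH 2 with HCl. Do this in a fume hood, because it releases hydrogen cyanide and hydrogen, and collect the waste as cyanide waste.
5. Load each onto a conditioned 200 mg PPL cartridge, rinse well with 0.01 M HCl, dry and elute with methanol. Treat the controls identically.
6. Infuse at matched carbon concentration, around 20 to 50 mg/L, in both polarities, since negative mode underrepresents amines.

These amounts are about 10 equivalents of ammonium and 2 of reductant per sample oxygen. Scale them with sample mass, since a much larger excess can lower labeling. The best dose may differ for peat, so if labeling is weak, try a lower and a higher one on the spare material.

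Look for products 1.0316 Da above their parents, remembering that aldehydes react too. A gain of 2.0157 Da indicates simple reduction. If native nitrogen crowds the spectrum, nitrogen-15 ammonium acetate makes the tags much easier to identify.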